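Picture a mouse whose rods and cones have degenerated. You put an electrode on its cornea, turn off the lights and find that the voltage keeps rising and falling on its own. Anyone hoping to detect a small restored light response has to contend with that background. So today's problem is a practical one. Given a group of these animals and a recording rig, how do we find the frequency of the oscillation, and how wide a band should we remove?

Choose the anaesthetic for what it does to the retina, and here that means ketamine/xylazine. You will be tempted by urethane, because it lasts for hours and gives a gorgeous peak. But in rd1 that peak has been slowed to seven or eight hertz and squeezed to about one hertz wide. With ketamine/xylazine you get ten to fifteen hertz, just as in isolated retina, and a width of about five. Paralyse and ventilate the animal, and that still holds. Skip diazepam, which all but silences the oscillator, and distrust isoflurane and barbiturates, which also boost GABA-A signalling.

So inject 87.5 mg/kg of ketamine and 10 mg/kg of xylazine intraperitoneally. That buys about an hour, so top up sooner with a tenth of the ketamine dose. If you need paralysis, secure surgical anaesthesia and ventilation first, then give pancuronium at 0.4 mg/kg by the same route. You have now lost your reflex checks. Follow a dosing schedule worked out in unparalysed mice, watch heart rate constantly and supplement at any hint of arousal.

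Next, think about breathing, which contaminates one to three hertz. An rd1 mouse can breathe for itself. For rd10 or P23H, with rhythms near five hertz, ease ventilation down to sixty breaths a minute on pure oxygen, watching gas exchange.

Fix the head, tape back the whiskers and record in the dark at 0.1-500 Hz, sampling at 2 kHz. Filter five-second pieces at 1-45 Hz, discard artefacts and average each eye's spectra. Fit log power with an aperiodic background plus Gaussians. The mean is your centre, and 2.355 standard deviations is your width. Put the filter at the median centre, and stretch the median width to cover the scatter between animals.

Finally, make sure healthy mice lack the peak and that it follows neither breath nor pulse. Never compare strains across anaesthetics. And keep the filter adjustable, because this advice rests on few animals, none of them awake.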